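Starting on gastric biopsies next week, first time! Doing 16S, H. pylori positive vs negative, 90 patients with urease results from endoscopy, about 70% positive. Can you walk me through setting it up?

Plan around two problems: biopsies contain mostly human DNA, and H. pylori often dominates the positives, leaving the negatives with few bacteria and much more vulnerable to contamination.

Ask for a dedicated biopsy from a consistent site, usually the antrum, taken with fresh forceps and never placed in formalin or urease medium. Freeze it promptly at minus 80°C, or use DNA/RNA Shield if that's awkward. Record proton pump inhibitors, antibiotics, bismuth, bleeding and previous eradication, since these can affect the urease result or the community.

Extract with proteinase K and bead beating, eluting in about 50 µL. Mix positives and negatives in every batch and include an extraction blank each time, plus a PCR blank and dilute mock community per plate. Collect a few forceps and scope rinses too.

Pilot six to eight biopsies through to sequencing before committing the rest. Standard V4 primers can amplify a lot of human mitochondrial DNA from these samples, so I'd start with V1 to V2, choosing V3 to V4 if comparability matters more and the pilot looks clean. Try 50 to 100 ng of DNA and about 30 cycles, keeping conditions identical between groups. Use unique dual indexes and aim for around 50,000 reads each. If host products dominate, change primers or gel-purify the bacterial band where it separates.

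Process with DADA2 and SILVA, remove host reads and screen contaminants against your blanks. Compare groups both with and without Helicobacter reads, because its dominance alone lowers everything else's relative abundance. Check how many reads remain after removal, as heavily colonised samples may need deeper sequencing. With roughly 63 positives and 27 negatives, keep covariates few, prioritising acid suppression.

Expect some urease negatives to contain H. pylori reads, since colonisation is patchy and the test misses light infections. Decide now how you'll classify them, and save DNA for H. pylori qPCR, which together with histology should settle most.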